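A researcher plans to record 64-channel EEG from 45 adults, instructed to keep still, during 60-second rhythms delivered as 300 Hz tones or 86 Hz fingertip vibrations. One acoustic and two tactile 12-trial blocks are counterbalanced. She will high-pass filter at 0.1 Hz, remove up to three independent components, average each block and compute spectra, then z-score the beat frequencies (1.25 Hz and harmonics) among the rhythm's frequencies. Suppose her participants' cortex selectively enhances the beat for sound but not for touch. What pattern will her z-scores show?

The obvious expectation is that beat-related z-scores will be higher for sound than for touch. Each z-score expresses how far a frequency stands out among the rhythm's frequencies, so selective enhancement raises it, whereas a generally larger response in one sense does not. Averaging each 12-trial block separately also keeps the amount of data per spectrum equal.

Unintended nodding could interfere, because it would fall at 1.25 Hz and its harmonics, pass the 0.1 Hz filter, and survive averaging if consistently timed to the rhythm. However, these adults are instructed to keep still, so any movement should be small, and prominent stereotyped artifacts can be removed as independent components. Direction matters too. People generally move more readily to a beat that they hear than to one that they feel, so any residue would most likely add slightly to an auditory advantage that is already present in the cortex. To erase or reverse that advantage, participants would have to nod substantially and consistently more during touch, the condition in which their cortex is not enhancing the beat. Nothing here makes that likely.

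The expected pattern therefore holds. Beat-related z-scores for sound will exceed both those for touch and the value given by the stimulus envelope, while the two tactile blocks will resemble each other and show no selective boost above the stimulus value.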